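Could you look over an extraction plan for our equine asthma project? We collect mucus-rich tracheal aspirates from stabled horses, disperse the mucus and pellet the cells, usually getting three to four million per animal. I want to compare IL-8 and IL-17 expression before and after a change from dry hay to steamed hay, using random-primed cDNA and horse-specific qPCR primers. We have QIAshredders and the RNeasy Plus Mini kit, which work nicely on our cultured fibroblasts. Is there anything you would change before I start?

Replace the shredder with five minutes of vortexing with small ceramic beads in lysis buffer, before the gDNA eliminator column. Unlike your fibroblasts, tracheal mucus from stabled horses commonly carries bacteria. Tough ones probably survive the buffer, and a shredder only thins the lysate. The column can capture only released DNA, so bacterial DNA can end up in your RNA. Your primers will ignore it, but the spectrophotometer will count it, and you will reverse transcribe less RNA than you think.

1. Split each sample into aliquots of about one million cells.
2. Add 350–600 µL of Buffer RLT Plus, allowing for the liquid that the beads hold back.
3. Vortex for 5 minutes with a mixture of 0.5 and 1.0 mm ceramic beads. Size matters, as 3 mm glass beads leave some DNA behind.
4. Spin at 12,000 × g for 1 minute.
5. Pass the supernatant through the gDNA eliminator column and purify RNA from the flow-through, omitting DNase.

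Do not count on digesting the DNA afterwards. It can take many rounds, which damage RNA and raise Ct values. Keep this kit too, because beads followed by TRIzol can still leave you needing those digestions.

The support for this method is limited and comes from human sputum, so validate it in your horses. Extract a few split aspirates with and without beads, then run universal bacterial PCR on the RNA without reverse transcription. Include a no-template reaction, since some polymerases contain bacterial DNA. You want a band that disappears with beads, which means the DNA is undetectable by that assay.

Bacterial RNA will remain and distort integrity numbers. To judge quality, amplify regions of about 75 and 400 bp from one equine housekeeping transcript and calculate ΔCt = Ct(long) − Ct(short). Provided the efficiencies are similar, a wider gap means more degradation.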